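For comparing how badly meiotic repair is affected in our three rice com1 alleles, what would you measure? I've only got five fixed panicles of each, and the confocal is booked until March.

I'd count chromosome fragments per meiocyte at anaphase I to telophase I on DAPI spreads. This reflects failed repair fairly directly and needs only an ordinary epifluorescence microscope.

1. Stage spikelets by squashing one anther in acetocarmine, then spread the other five, which will be at about the same stage. Work along each panicle and keep the remainder in 70% ethanol at 4°C.
2. Practise on wild type first, ideally siblings, which also give you the background count.
3. Aim for about 50 cells per allele, drawn from all five panicles, and score coded slides at 100×. Use bins such as 0, 1 to 5, 6 to 10 and more than 10 fragments, and record bridges separately.
4. On the same slides, classify metaphase I cells as having twelve normal bivalents, some entanglement or a single tangled mass. This is your fallback if anaphases are scarce.
5. Compare alleles using plants as replicates, since cells from one anther aren't independent.

If an allele looks mild, check anaphase II to early telophase II before concluding that it repairs better, since cohesion may hold broken pieces in place until sisters separate.

Without fluorescence, acetocarmine squashes will do, though you'll miss the smallest fragments. If any panicles are mature, iodine staining of pollen can reveal a weak allele, but strong ones will all be near zero. I'd skip immunostaining, which is less reliable after ethanol and acetic acid fixation. If all three look equally severe, they may simply all be nulls.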